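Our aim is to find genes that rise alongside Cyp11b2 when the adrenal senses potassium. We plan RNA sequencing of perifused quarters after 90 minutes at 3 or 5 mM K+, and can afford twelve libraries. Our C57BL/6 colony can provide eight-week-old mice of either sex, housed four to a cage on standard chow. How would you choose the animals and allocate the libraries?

A search for the companions of a known response depends on that response occurring in every donor you sample. If the donors include a class whose isolated tissue does not react, averaging weakens the signal and adds scatter. If they all belong to that class, there is nothing for the other genes to accompany.

In this preparation, sex appears to define such a class. You couldn't deduce it from living mice, since both sexes raise aldosterone on high-potassium food, and the mechanism is unknown. But your stimulus roughly doubles Cyp11b2 mRNA in female fragments and, on the little evidence available, does not detectably induce it in male ones. Three mice of each sex could therefore halve the apparent rise in your marker, and any genes that share its behaviour might drop off the list.

Spend the twelve libraries on six females, with one stimulated gland and one control gland from each. Replace their chow overnight with a diet below 0.02% potassium. Whether that is required hasn't been tested, but it is part of the procedure that works. Before making libraries, check an aliquot of each RNA by qPCR for an average Cyp11b2 shift of about one cycle. Then analyze the sequences as pairs, and report the gene list as applying to females.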